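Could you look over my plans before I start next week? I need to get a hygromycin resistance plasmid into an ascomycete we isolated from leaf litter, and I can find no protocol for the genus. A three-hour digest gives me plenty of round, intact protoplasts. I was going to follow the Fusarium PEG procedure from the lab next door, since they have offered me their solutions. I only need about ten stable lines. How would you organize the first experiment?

Spend it on finding which sugar belongs in your transformation buffer. Borrowed solutions commit you to one, and an unsuitable sugar can leave you with bare plates however healthy the protoplasts are.

Make three versions of 50 mM Tris-HCl (pH 8.0) with 50 mM CaCl₂, containing mannitol, sorbitol or sucrose at 200 g/L. Keep the mannitol even though it needs warming and crystallizes readily. In Ilyonectria it can make the difference between success and failure, although support for that is limited and your fungus may prefer another sugar.

Dissolve PEG4000 at 20%, 40% and 60% in each version, and run every pairing three times, since a poor PEG level can make all sugars look useless. Per tube, chill 10 µg DNA with 200 µL protoplasts (2 × 10⁷/mL) on ice for half an hour, drip in 1 mL of the corresponding PEG, and leave another half hour. Recover and plate everything identically.

Pick the winner by transformant numbers, because regeneration can favour a different sugar. Verify your lines by PCR after six subcultures.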